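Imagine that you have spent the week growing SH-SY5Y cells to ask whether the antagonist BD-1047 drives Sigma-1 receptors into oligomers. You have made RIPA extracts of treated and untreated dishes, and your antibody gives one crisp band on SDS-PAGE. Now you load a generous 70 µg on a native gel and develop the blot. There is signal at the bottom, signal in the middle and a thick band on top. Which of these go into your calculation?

Probably only the bottom two belong there. That thick band can appear even in cells with no receptor, and counting it dilutes your drug effect. Crisp SDS-PAGE results cannot guarantee native specificity, because different epitopes are exposed. So run knockout extract alongside, and keep only what disappears. Try 25 µg too, where the top should fade, although fading is merely a hint. Check that BD-1047 shifts signal from bottom protomers to middle oligomers. Then divide the middle by the middle plus the bottom. Experience here comes from one system, so trust your own knockout first.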